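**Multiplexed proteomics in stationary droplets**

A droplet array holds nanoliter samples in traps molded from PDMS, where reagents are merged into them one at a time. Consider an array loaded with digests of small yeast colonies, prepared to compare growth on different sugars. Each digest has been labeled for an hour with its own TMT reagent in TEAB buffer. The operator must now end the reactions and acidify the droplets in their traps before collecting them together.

Reporter intensities reflect abundance only if each sample reaches the pool intact. Inside PDMS, the customary hydroxylamine quench followed by formic acid can darken channels and create bubbles that dislodge samples. Use Tris to consume the excess label instead. Bring each droplet to 50 mM from a 200 mM stock at pH 8, shake gently for an hour, and then double its volume with 10% formic acid. The TEAB need not change. Because the evidence is qualitative and comes from one platform, confirm that a blank array stays clear.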